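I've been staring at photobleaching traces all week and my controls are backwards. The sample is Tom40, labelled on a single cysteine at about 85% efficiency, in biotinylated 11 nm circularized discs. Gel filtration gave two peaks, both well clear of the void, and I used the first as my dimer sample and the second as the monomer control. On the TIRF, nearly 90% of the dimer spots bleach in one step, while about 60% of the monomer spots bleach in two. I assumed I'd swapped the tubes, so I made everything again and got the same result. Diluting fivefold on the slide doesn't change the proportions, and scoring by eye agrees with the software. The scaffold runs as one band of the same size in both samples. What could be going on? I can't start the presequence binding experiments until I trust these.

My best bet is that your traces are right and the peak assignments are reversed. At 85% labelling, pure dimers should give two steps in about 74% of visible spots, so your second peak looks roughly 80% dimeric, and your first is mostly monomeric.

Gel filtration reports the size and shape of the whole disc, and the circularized belt caps its perimeter. One Tom40 leaves room for a wide, lipid-filled disc, whereas two displace much of the lipid and probably form a compact oval that elutes later. Alternatively, Tom40 may stick slightly to the resin, delaying dimers more. Reinjecting in 500 mM NaCl would reveal an electrostatic contribution.

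To confirm the assignment, run both peaks on one gel at equal scaffold loading and compare Tom40 fluorescence. Expect about twice as much in the second, or more if empty discs dilute the first. Because empties confound that ratio, also count pores by negative stain or in cryo-EM class averages. Mass photometry may not distinguish the two, since lost lipid offsets the extra barrel. If the second peak shows only one pore, check for labelling at a second site using cysteine-free Tom40.

If the counts agree, relabel the tubes and start the binding experiments, taking narrow fractions from the outer side of each peak. Put a spectrally separate dye on the presequence and bleach Tom40 at the end of each recording, so you can sort binding by step count. Remember that about a quarter of visible dimers will still bleach in one step.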